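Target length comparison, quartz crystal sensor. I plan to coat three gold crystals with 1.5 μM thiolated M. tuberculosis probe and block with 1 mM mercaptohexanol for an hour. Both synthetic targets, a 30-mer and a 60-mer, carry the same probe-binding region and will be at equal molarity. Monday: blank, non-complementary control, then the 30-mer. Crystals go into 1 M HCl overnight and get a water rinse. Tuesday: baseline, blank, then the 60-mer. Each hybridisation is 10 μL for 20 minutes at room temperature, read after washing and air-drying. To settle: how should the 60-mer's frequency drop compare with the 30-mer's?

A dried crystal's frequency drop is roughly proportional to added mass, so equal numbers of bound molecules would give the 60-mer twice the 30-mer's shift. Slower diffusion and crowding could reduce that ratio somewhat, but would be unlikely to reverse it. The comparison does, however, assume that Tuesday's surface captures DNA as well as Monday's.

Only the 60-mer meets a probe that has spent a night in 1 M HCl. Brief exposure to dilute acid can separate duplexes with little damage, but strong acid also hydrolyses the bonds holding adenine and guanine to the backbone. Near pH 0 at room temperature, the timescale is roughly minutes to a few hours. Losing just a few bases badly weakens a short duplex, and an overnight soak should remove most purines, with some strand cleavage as well. Even if the gold-sulfur attachment survives, the recognition sequence will not.

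Tuesday's new baseline cancels any change in the coating's mass, but cannot correct for lost binding capacity. The blank could look perfectly normal, and all three crystals could agree because they share the same damage.

The 60-mer's drop should therefore be much smaller than the 30-mer's, probably close to the blank, and will say nothing about length. Each target should instead go on freshly coated crystals. Alternatively, regenerate with roughly 1 mM HCl for 30 to 60 seconds, alternate the target order, and confirm that a repeated 30-mer recovers its original signal. With intact probe, the 60-mer should give the larger drop, up to about twofold.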